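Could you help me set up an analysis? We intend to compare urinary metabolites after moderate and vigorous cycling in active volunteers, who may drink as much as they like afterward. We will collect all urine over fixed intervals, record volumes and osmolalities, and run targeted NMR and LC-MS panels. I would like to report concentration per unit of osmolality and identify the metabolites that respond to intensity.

A quick division of the whole table could present a difference in drinking as an effect of intensity. Any reading that ignores dilution follows 1/osmolality after division, so the session with half the osmolality appears to have twice as much. A few NMR metabolites can behave this way. Also, after two to three liters of water, roughly a third of targeted analytes can become unquantifiable, most likely because their signals sink toward background.

1. Compare measured osmolality between sessions at each interval. The bias disappears where they match, and drinking records alone cannot tell you that.

2. Serially dilute pooled urine across your full osmolality range and run it with water blanks. Concentration divided by osmolality should stay level.

3. Inspect the weakest peaks in your dilute samples against a quantification limit, such as a signal-to-noise ratio of 10:1 for LC-MS.

4. Give most attention to plots of raw concentration against osmolality on log axes, both pooled and within each interval and intensity. Slopes near one support division. A narrow range with a slope near zero needs investigation.

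5. As a first remedy, try removing analytes that are broadly unreliable in dilute urine, or both narrow in range and independent of osmolality. If one dilutes properly in the series but looks flat in the riders, examine its raw values and timed excretion first, because a real rise can offset dilution.

6. Where just a few values fall below the limit, you may keep them as measured. Avoid dividing an imputed constant, which creates the same false pattern.

7. Calculate excretion as concentration times urine volume, and compare intensities at matching intervals. Fewer differences will reach significance, which does not show that the others are false.

Divide only the metabolites that pass, and report their excretion alongside.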